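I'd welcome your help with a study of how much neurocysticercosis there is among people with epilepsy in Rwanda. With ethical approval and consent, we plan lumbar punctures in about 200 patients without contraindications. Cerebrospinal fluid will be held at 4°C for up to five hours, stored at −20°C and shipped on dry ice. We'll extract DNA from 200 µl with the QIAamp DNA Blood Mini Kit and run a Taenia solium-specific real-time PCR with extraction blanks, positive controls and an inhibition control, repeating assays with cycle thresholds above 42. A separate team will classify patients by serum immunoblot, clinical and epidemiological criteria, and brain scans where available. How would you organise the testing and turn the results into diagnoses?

Let's follow a piece of parasite DNA. In someone with epilepsy, it usually starts inside a cyst in the brain parenchyma, separated from the cerebrospinal fluid by cyst wall and host tissue. If the lesion has calcified, it may have disappeared years ago. DNA from subarachnoid or ventricular cysts reaches our needle much more readily, but those patients will probably be a minority.

Once collected, it spends five hours in cold, nuclease-poor fluid and is then frozen. A short PCR target should survive that well.

Next it must land in our reaction. If we elute in 100 µl and test 5 µl, we sample only 10 µl of fluid, so reliable detection needs roughly 300 target-bearing fragments per millilitre before losses. A repetitive target helps, but many parenchymal cases will probably fall short while every control passes. PCR positivity would therefore substantially underestimate prevalence.

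We should use PCR to support diagnoses, never to exclude them. We would concentrate 1–2 ml where available, elute in a small volume and target a repeat such as pTsol9. With valid controls, reproducible amplification is positive, an unrepeatable signal above 42 is indeterminate, and no amplification means only "not detected". The separate team should assign definite or probable disease using the Del Brutto criteria, with CT before puncture wherever possible. Since immunoblot also misses single and calcified lesions, we need scans in everyone, or at least all test-positive patients and a random sample of negatives. We then estimate prevalence from that classification, weighted for sampling, and report PCR yield by lesion type.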